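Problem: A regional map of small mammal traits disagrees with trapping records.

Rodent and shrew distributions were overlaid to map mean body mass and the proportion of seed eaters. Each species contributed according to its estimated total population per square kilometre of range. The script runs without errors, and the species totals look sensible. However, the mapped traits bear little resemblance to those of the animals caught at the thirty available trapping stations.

Likely cause: The weights are the first thing to suspect. A density averaged over a whole range says little about numbers in one place, so a locally scarce vole can dominate a cell. Leaving abundance out biases a mean only when abundance covaries with the trait. Where that link is weak, rough weights introduce more error than they remove.

Remedy: Rebuild the map with all species counting equally.

1. Overlay seasonally appropriate ranges on an equal-area grid, cutting out elevations beyond each species' limits. Restore any species dropped for lack of a population estimate.
2. Take logarithms of mass and other skewed traits.
3. For a cell with S species, calculate the mean as Σt/S, where t is each trait value. Divide the number of seed-eating species by S for the proportion.
4. Within each station, correlate log abundance with log mass, and compare diet groups by analysis of variance. A strong association warns that the new map will underrepresent the traits of common species.
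5. Reserve widely separated stations for validation. Calculate Σnt/Σn, where n is the catch corrected for trapping effort. Regress mapped values on these observations and record R² and slope.
6. Compare the old and new weights again using identical species sets. Retain abundance weights only for a metric they improve, as can happen with some diet categories.

What to expect: Even the repaired map may show less than half of the true gradient, with high values coming out too low. Sensible species totals prove little, because the right number of species can conceal the wrong list. Functional richness may be moderately reliable, but functional divergence is usually poor under any weighting.

Support for this remedy comes mainly from North American winter birds on a coarse grid, so the mammal validation is essential. Trappability also affects the reference values. Wherever you have good local densities, use them.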